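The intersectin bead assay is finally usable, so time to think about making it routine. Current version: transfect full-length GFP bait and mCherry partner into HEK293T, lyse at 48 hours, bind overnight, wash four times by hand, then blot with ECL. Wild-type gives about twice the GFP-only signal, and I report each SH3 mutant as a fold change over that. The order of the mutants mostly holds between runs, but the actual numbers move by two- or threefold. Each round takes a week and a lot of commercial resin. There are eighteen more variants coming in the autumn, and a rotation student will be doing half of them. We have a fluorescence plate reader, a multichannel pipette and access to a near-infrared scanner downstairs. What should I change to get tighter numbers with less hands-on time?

Read mCherry and GFP directly on the beads in your plate reader, and stop dividing by the GFP-only signal. With wild-type only twice background, that small, noisy denominator probably explains much of your drift, and ECL adds more.

For each well, subtract buffer-and-bead blanks, subtract the mCherry bound in the GFP-only control, and divide by captured GFP. Report that as a percentage of a strong binder on the same plate, such as the isolated SH3 region if it binds well. Wild-type is too near background to be a steady reference.

Make one large batch of mCherry partner lysate and freeze single-use aliquots, so every variant sees the same concentration. Express the baits separately in six-well plates, match them by GFP fluorescence and load enough to saturate the beads. Check once that mixing lysates works as well as cotransfection. If it doesn't, cotransfect and measure input mCherry for every sample.

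In a 96-well plate, start with about 5 µl of magnetic nanobody bead slurry per well. Capture bait for an hour at 4 °C, rinse, then add partner for an hour. Do three quick, identically timed cold washes with the multichannel and a magnet, as SH3 complexes dissociate fast. Resuspend in equal volumes and read in a black plate at fixed gain. With frozen lysates, that takes a day.

Before scaling up, widen the window. Titrate the partner, block the beads with 1% BSA, and compare 0.05% and 0.2% detergent, aiming for at least fivefold over background. If it stays poor, try the isolated SH3 region, confirming key results in full-length protein. Intersectin can fold back on itself, so wild-type may be partly masked, and a mutation could raise binding by exposing other SH3 domains. That's only a possibility for your partner, so retest any variant that beats wild-type in the isolated region. If mCherry is too dim, a NanoLuc-tagged partner is far more sensitive. The near-infrared scanner is a good fallback, and worth using once per variant to confirm intact bait.

To cut costs further, purify GFP nanobody from E. coli and couple it to NHS-activated beads. Run triplicate wells from three independent transfections, with the reference, wild-type, GFP-only and a dead mutant on every plate. Make the dead mutant in the partner's binding motif, since disabling one SH3 leaves four others. Have the student reproduce three known mutants before starting the new ones.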